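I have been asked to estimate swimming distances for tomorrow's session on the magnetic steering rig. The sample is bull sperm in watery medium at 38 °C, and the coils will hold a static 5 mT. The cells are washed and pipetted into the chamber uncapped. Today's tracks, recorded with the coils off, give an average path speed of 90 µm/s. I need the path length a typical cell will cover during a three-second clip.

A hasty correction for the field would overstate the distance by 60%. I would multiply speed by about 1.6 if the heads sat in magnetic caps, where a static field restrains yaw and probably changes the tail's waveform, increasing distance per beat. These cells are uncapped, so 5 mT has no magnetic coating to act on and puts no meaningful restraint on their heads. I can use today's speed directly. Distance is speed multiplied by time, so I will plan for 90 × 3 = 270 µm of path per clip.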